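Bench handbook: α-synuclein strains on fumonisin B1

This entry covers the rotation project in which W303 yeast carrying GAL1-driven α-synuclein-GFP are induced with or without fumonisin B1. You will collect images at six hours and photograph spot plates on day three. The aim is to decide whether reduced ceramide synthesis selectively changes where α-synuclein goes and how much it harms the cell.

Most newcomers reach for soluble GFP as their control, but it misses general faults in membrane protein handling.

1. Include GFP ending in Ras2's last nine residues, because the drug can make even this harmless anchored protein punctate and toxic.
2. Match vector, promoter and abundance, and confirm rim fluorescence and healthy growth without drug, so the comparison is fair.
3. Treat all strains alike, comparing puncta and treated/untreated growth ratios separately, since these can diverge.
4. Consider only α-synuclein's excess over anchored GFP potentially specific, because the rest occurs without α-synuclein.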